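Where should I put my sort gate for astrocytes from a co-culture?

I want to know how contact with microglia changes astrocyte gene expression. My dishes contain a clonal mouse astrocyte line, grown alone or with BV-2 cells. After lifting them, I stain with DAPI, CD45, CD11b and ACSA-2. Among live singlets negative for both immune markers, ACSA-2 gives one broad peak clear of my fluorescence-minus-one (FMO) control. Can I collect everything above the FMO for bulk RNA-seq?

Best answer: Yes, the FMO is a sensible boundary for these cultures.

You may hear advice to take only the brightest ACSA-2 events. That applies to dissociated adult mouse brain, where an intermediate population with its own scatter profile brings in neuronal and endothelial RNA. It gets through viability, singlet, CD45, CD11b and O1 gates, even though few adult neurons survive digestion.

Your starting material is a clonal astrocyte line plus a microglial line. The dishes have never held neurons or blood vessels, so there is no source for that carryover. The dimmer side of your peak is most likely astrocytes that are smaller or carry less antigen. Cutting it off would cost yield and could select for a particular cell state.

Go ahead by gating cells on scatter, then singlets, then DAPI-negative events. Exclude anything positive for CD45 or CD11b, and collect everything above the FMO. Use Fc block, since BV-2 cells can bind antibodies through Fc receptors. Put the monocultures through identical staining and sorting, and check Ptprc and Itgam in the libraries to confirm that the microglia were removed.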